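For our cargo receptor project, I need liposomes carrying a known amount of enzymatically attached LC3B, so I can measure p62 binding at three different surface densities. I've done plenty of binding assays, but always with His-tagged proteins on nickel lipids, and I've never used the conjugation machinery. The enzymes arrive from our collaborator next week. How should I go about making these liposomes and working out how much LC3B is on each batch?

Lipidate one liposome stock to three levels, remove the enzymes by flotation, and measure protein and lipid in each recovered batch.

- Extrude 100 nm liposomes containing 30% DOPE, DOPC and a trace of fluorescent lipid. LC3B must have Gly120 exposed.
- Start with 1 mM lipid, 0.5 µM ATG7, 1 µM ATG3, 0.2 µM ATG12–ATG5–ATG16L1, 1 mM each of ATP, MgCl2 and DTT, and 1, 3 or 9 µM LC3B. Incubate at pH 7.5 and 37 °C for 1–2 hours, piloting small first.
- After flotation, quantify LC3B-II on a urea gel against LC3B standards, and lipid by fluorescence. Divide by half the lipid, since only the outer leaflet is accessible.

Float a no-ATP reaction as your p62 background control. If yields are poor, raise DOPE to 50%.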